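The glycine test is intended to separate two subspecies of *Campylobacter fetus*. The one causing genital disease in cattle is expected not to grow on 1% glycine, but some isolates tolerate slightly more, and this is probably one reason they are misnamed.

Likewise, the immune cells called Thetis cells are counted by their signal for the protein RORγt, although many in one subset have too little to register. In each case, a boundary drawn around familiar examples cuts through the real population.

**Worked case**

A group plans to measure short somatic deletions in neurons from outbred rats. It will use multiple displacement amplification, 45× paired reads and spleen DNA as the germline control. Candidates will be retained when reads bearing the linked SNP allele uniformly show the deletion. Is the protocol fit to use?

Uniformity is the boundary here. Beyond it, like the hardy isolates and faint cells, lie true deletions with a mismapped or mis-clipped read resembling reference. They amount to roughly 30% in human cells, so the rats' burden will probably be underestimated.

Move the boundary by one read: accept a single non-supporting read on the deletion haplotype, and continue to reject any deletion read on the other. Verify the change on known germline heterozygous deletions, whose recovery should rise. Because more chimeras will also pass, model each cell's candidate rate as a constant plus an error component that decays with read support, and take the smallest support threshold that holds estimated errors below a tenth.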